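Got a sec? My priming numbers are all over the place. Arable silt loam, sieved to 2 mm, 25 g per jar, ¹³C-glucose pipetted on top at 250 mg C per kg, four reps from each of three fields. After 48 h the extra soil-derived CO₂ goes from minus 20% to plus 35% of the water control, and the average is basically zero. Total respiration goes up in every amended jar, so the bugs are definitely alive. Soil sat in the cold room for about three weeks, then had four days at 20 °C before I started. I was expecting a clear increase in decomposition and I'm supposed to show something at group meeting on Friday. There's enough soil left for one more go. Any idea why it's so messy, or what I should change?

My best bet is that you're measuring a small effect with a noisy subtraction. Over 48 hours, glucose can supply most of the CO₂, so small errors in total CO₂ or isotope values become large errors in priming. Pipetting on top adds patchiness. Near-zero early priming is also perfectly plausible.

Before using more soil, plot the jars by field. If replicates cluster, you have field differences that the average hides. If they don't, look at label recovery, since unusually low jars suggest leaks or dosing errors. Check that your calculation uses atom fractions and the measured enrichment of your glucose stock, and corrects for background CO₂.

For the last run, homogenise each field's soil, adjust it to about 50% of water-holding capacity and preincubate for seven to ten days, since four may leave it unsettled. Keep the dose, but mix it through in about 1 ml of water, treating the controls identically. Leak-test the jars, use six replicates if soil allows, and measure cumulative CO₂ at days 1, 3, 7 and 14, airing between closures. Priming may emerge once the glucose is gone.

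I wouldn't rush that for Friday. Show the individual jars by field, with glucose-derived and soil-derived CO₂ separately, and say that glucose was respired but there was no consistent priming at 48 hours.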